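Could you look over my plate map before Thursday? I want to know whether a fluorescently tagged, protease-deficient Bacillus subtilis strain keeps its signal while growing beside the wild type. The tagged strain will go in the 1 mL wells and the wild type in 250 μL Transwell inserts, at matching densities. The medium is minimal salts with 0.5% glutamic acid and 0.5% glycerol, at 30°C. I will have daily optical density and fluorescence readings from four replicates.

Your map is fine. The thing I looked for was whether growth depends on secreted protease. When albumin is the sole nitrogen source, a Bacillus culture with about 80% non-producers, which is what your volumes give, can sit for nine days with neither strain growing. Such mixtures behave differently from lab to lab, so you would need to test ratios yourself if you ever moved to a protein medium.

Your nitrogen comes from glutamic acid, however, and both strains take that up directly. Either placement works, and the share of protease-deficient cells will not reduce yield.

Wash both precultures in the assay medium, match their densities and load them as drawn. Add uninoculated wells for blanks, untagged cells for autofluorescence, and the tagged strain facing a cell-free insert as your reference. After subtracting backgrounds, divide fluorescence by optical density, and compare the wells with and without wild type at similar stages of growth.

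Leave the tagged strain in the large wells, where it is easiest to read, and start on Thursday.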